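Dear colleague,

Seeing a fertile mutant fruit fly, with actin cones moving normally along its sperm bundles, you might declare sperm separation normal. You could be badly wrong. The cones can travel without giving each sperm its membrane, and the bundles that succeed keep the male fertile. Electron microscopy exposes the failures.

A biochemist can be similarly fooled when an additive stops a thawed protein solution from scattering ever more light. The aggregates may have formed already and merely stopped growing, so that spinning the tube leaves almost nothing dissolved. Both observers trust a sign that survives the very failure they care about. That brings me to your proposal.

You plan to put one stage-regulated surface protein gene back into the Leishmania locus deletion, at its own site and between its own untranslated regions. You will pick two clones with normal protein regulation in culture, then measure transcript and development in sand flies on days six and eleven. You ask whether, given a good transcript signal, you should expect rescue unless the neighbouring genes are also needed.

That forecast lets an intermediate speak for the finished product. RNA can be made without protein accumulating, much as cones move without wrapping sperm, and your culture result, like the scattering trace, may be passing a different test from the one that counts. You could end up invoking the neighbours when your own protein was simply absent.

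So expect that rescue might fail either way. Add-backs built like yours can be regulated normally in culture and transcribed in flies, yet show no protein there. The evidence is narrow and the mechanism unknown, so I can't give you odds.

Please carry an intact whole-locus add-back alongside wild type and the deletion, and immunostain parasites from the guts. Assign stages by shape, then compare brightness and the fraction positive within each. Proper protein without rescue, when the whole locus rescues, means that the gene isn't enough. Blank cells at a stage that stains in controls point to your construct. If your clones never reach that stage, you can't tell whether lack of protein stalled them or stalling prevented the protein, and should leave sufficiency open.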